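A marine microbiologist would naturally assume that a sterilising filter catches every cell. In fact, many of the smallest pass through, so the community collected on the membrane underrepresents them.

An anatomist faces a similar difficulty when flattening a retina. Dissection removes some of the thinly populated edge, lowering the total cell count and raising the apparent density. Both preparations lose an atypical portion.

**Worked case**

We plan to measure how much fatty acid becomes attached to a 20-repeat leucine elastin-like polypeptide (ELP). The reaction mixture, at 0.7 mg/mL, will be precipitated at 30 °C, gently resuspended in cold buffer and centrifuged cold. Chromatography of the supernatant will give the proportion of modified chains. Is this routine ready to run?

A proportion is being measured after a separation that could favour one component. Selective loss changes composition as well as totals. The cold spin acts as the filter or scissors, and the greasier, modified chains may be preferentially lost. The reaction would then look less efficient than it was.

The plan needs a pilot. Short leucine ELPs can stay aggregated well below their assembly temperature, especially above roughly 0.4 mg/mL, even where longer ones dissolve. Findings differ between laboratories, and extension to this conjugate is only a suspicion. Analyse the pilot's pellet as well as its supernatant. If product is there, minimize warming, resuspend below 0.4 mg/mL, and bath sonicate on ice for 30 minutes before centrifuging, then recheck both fractions.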